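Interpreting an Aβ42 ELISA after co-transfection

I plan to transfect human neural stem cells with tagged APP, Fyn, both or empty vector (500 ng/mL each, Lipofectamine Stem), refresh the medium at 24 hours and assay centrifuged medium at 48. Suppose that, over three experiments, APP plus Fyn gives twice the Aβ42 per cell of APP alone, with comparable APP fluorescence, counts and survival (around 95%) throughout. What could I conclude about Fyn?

Aβ42 is cut from APP by β- and γ-secretase, largely in endosomes, and is continually released by living cells. Because you refresh the medium at 24 hours and spin out debris, the ELISA measures the soluble peptide that accumulates over the second day.

Dying cells could also spill their internal Aβ42, but to produce a doubling, they would have to release as much as the entire APP-only culture secretes in a day. Cells generally hold little soluble Aβ42 compared with that output, and only about 5% of yours are dead. Survival and counts also match between groups, so any leakage should contribute similarly to both.

You could therefore conclude that Fyn overexpression roughly doubles the Aβ42 released per cell by these APP-transfected neural stem cells. Comparable APP fluorescence argues against the cells simply expressing more APP, making altered processing or trafficking the likeliest explanation, although the ELISA does not identify the step. Report the fold change over APP alone with its confidence interval across the three experiments.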